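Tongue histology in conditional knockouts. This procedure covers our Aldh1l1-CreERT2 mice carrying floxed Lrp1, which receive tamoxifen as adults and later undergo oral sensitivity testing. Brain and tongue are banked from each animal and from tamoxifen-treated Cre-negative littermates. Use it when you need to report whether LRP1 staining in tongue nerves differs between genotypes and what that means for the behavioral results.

1. Plan for reduced Schwann cell LRP1, and never use Cre-positive nerves as undeleted controls. This driver's reach extends beyond astrocytes into tongue nerves.

2. Stain tongue for Aldh1l1 together with S100, and score a Cre reporter in SOX10-positive cells when available. Local checks matter because the evidence rests on a single protein and on colocalization in tumor-bearing tissue.

3. Identify the cells supplying LRP1, since axonal and vascular signal should persist. Estimate the remaining fraction as 1 − f × r × (1 − 2^(−t/h)), where f is the Schwann cell share, r the fraction losing both alleles, t the time since deletion, and h the half-life.

4. Build masks from S100 so that depleted bundles are included.

5. Compare background-corrected means with the Cre-negative littermates, entering one value per mouse because bundles are not independent.

6. If intensity is unchanged, check induction in brain and recombination in nerve. Failed dosing or slow turnover can mimic sparing.

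7. Require a second driver or local manipulation before assigning behavior to astrocytes, because peripheral glia and liver may also be affected.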